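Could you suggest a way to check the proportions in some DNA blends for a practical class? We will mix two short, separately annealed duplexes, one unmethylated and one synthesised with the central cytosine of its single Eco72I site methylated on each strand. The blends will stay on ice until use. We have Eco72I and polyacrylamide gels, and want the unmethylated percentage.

A digest will do it. It does mean treating modified DNA as uncuttable, and a block that merely reduces activity inflates any reading that assumes none. With Eco72I, that happens at sites methylated on just one strand, either one, which are roughly half cut in the digest below.

Your molecules, however, carry two methyl groups or none, and you never melt them together to exchange partners. Unmethylated DNA is completely cut and fully methylated DNA stays almost entirely intact. Use 1.8 units per pmol for 16 hours at 37 °C, run the gel, and read the cut fraction as the unmethylated fraction.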